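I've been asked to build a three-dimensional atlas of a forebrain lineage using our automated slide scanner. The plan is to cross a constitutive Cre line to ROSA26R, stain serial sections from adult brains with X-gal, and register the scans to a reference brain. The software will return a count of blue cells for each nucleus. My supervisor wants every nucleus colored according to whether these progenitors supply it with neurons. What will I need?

My weak point will be the zeros. A nucleus can receive neurons from these progenitors and stay unstained, however well I scan it.

I'll start with Cre, since this reporter marks most adult forebrain neurons given a suitable driver. I need embryonic sections showing that Cre acts efficiently in the progenitors before the neurons are born. If it is weak and the allele still carries its neomycin cassette, removing that might help.

Labs disagree about how complete ROSA26R labeling is, so I'll save sections from several brains and a Cre-negative littermate for β-gal and NeuN immunostaining. Double-positive cells in an empty nucleus, absent from the control, would mean X-gal missed neurons. Poor label in a known target would send me back to the driver.

There is also limited evidence that the reporter overlooks some neurons. Because the atlas asserts absences, I'll breed a separate Tau-lox-STOP-lox-mGFP-IRES-nLacZ cohort, match ages and section levels, and trust only differences that repeat across animals and litters. Tau misses progenitors, so my embryos stay on ROSA26R. Nuclei empty in both cohorts will be colored as undetected with this driver and these reporters.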